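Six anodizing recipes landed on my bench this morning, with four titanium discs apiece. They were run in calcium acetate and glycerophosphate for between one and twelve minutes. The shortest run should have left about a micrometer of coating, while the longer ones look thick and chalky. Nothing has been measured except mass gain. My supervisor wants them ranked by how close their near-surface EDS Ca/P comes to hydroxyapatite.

The quick route would be to aim at the intact faces, but that could crown the wrong recipe. Face-on Ca/P can run up to about 0.5 above the cross-section value, and the difference is too variable to calibrate away. On my thinnest coating, the beam will blend the outer layer with the titania beneath. On thick ones, calcium-rich deposits or absorption of phosphorus X-rays by rough features might contribute, though neither explanation is tested. I will therefore rank on polished sections.

Before cutting, I will collect thin-film diffraction patterns and face-on spectra for all six, eliminating none.

Next I will cut three discs per recipe perpendicular to the coating, mount them in conductive resin, grind, and polish with diamond followed by colloidal silica. Images will give me layer thicknesses and show whether the outer edge is still there.

Each disc gets its own line scan from the metal out through the coating, at 12 kV and 5,000–10,000×. I want about three points per micrometer on thick coatings and ten on thin ones. Neighboring points overlap, so I cannot count them as replicates.

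On each profile I will mark where titanium falls and calcium and phosphorus level off, then where both drop into resin. I will average the outermost 2 µm without voids or resin, shortening the window if it touches the inner layer. The one-micrometer coating gets 0.5 µm, and some mixing will remain.

Each scan's Ca/P is mean calcium atomic percent divided by mean phosphorus atomic percent. I will tabulate each recipe's mean and spread beside its face-on value, since wet polishing might remove soluble calcium salts.

Finally, I will compare the order with diffraction and look for carbonate by infrared. Tricalcium phosphate gives 1.5, carbonated apatite can exceed 1.67, and a mixture could hit the target by accident. Evidence for sectioning is slim and its absolute accuracy unproven, so these checks matter.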